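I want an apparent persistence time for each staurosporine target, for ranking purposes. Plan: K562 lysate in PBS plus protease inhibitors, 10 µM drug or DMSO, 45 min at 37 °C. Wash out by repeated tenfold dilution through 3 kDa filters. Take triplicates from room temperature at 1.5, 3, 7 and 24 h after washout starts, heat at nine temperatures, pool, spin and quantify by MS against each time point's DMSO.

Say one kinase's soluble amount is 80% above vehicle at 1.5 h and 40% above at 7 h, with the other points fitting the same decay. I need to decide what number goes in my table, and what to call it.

The excess over vehicle halves between 1.5 and 7 h, giving a half-life of 5.5 h. For a single exponential, the rate is about 0.126 per hour and the time constant about 7.9 h. This predicts roughly 66% excess at 3 h and 5% at 24 h. Fit the excess over DMSO using all four points, with amplitude free, so the choice of time zero does not affect the result.

Rebinding could undo an interpretation as molecular residence time. Staurosporine binds many kinases at nanomolar concentrations, and drug left or released in the retentate can bind again. Pooled solubility also need not be proportional to occupancy. The decay therefore cannot be equated with the off-rate. However, my ranking concerns how long stabilisation lasts under one shared washout, and rebinding is legitimately part of that. Time-matched DMSO accounts for general lysate ageing.

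The number holds for this purpose. I will enter 7.9 h, with its fitted interval, as "apparent persistence time of thermal stabilisation after washout (1/e, lysate, room temperature)", noting the equivalent 5.5 h half-life.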